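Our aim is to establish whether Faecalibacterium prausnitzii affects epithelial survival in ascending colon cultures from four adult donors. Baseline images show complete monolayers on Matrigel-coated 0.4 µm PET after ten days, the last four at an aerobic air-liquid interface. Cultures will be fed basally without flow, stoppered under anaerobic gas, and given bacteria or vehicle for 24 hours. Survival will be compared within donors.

Survival readings arise from the support as well as the bacterium. On our current membrane, sheets that flourish in air can disintegrate during anaerobic coculture, even with beneficial species. We will instead dry collagen I into a roughly 5 µm film on 8 µm PET, anchored through plasma, aminosilane, and glutaraldehyde pretreatment, and then add Matrigel. Omitting the film would prevent confluence. Since evidence remains sparse, all four donors will be piloted through the full exposure against standard inserts, scoring coverage across entire membranes to capture detachment.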